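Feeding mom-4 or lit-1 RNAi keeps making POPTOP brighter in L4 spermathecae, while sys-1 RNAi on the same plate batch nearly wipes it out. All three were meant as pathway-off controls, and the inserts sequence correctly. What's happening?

Your RNAi is probably working, but mom-4 and lit-1 are not simple off controls for POPTOP. The pathway has two branches. One supplies SYS-1, the coactivator for POP-1, while in the other MOM-4 activates LIT-1, which works with WRM-1 to export POP-1 from the nucleus. Two genes in that branch giving the same result points to real biology. Losing LIT-1 can brighten POPTOP in the L4 somatic gonad, though it can dim it in embryos, so check the direction for each tissue and stage.

There are three explanations worth considering, likeliest first:

1. Extra nuclear POP-1 is driving the reporter. High POP-1 represses many native targets, but where enough SYS-1 is available, it could increase activation at POPTOP's multimerized sites. This predicts that the increase will require both pop-1 and sys-1. Don't use wrm-1 RNAi as the test, since it can slightly dim the reporter despite WRM-1's role in export.
2. Cell fates have changed. These genes control asymmetric divisions in the somatic gonad, so you could have more reporter-positive cells or a misshapen tissue that looks brighter. Count nuclei, measure intensity per cell and check a spermathecal marker such as fkh-6::GFP. Do this for sys-1 too, since missing spermathecal cells would also wipe out the signal. If the anatomy is abnormal, start feeding later or dilute the RNAi.
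3. The increase is independent of the TCF sites, through altered staging or basal promoter activity. Match animals by vulval morphology and run POPFOP, the mutated-site control. If that brightens too, the rise is not evidence of Wnt activity.

The quickest informative experiment is lit-1 plus sys-1 RNAi, compared with each mixed 1:1 with empty vector so that doses match. Image about 20 animals per condition at fixed, unsaturated settings, counting nuclei in the same stacks. If diluted lit-1 still brightens anatomically normal spermathecae and the double is dark, that fits the first explanation, though it doesn't mean native targets are up. GFP-tagged POP-1 would let you check the nuclear increase directly.

For routine work, keep sys-1 as your off control and add pop-1 as a second. If you are screening, check brighter hits against POP-1 localization and a native target or cell fate before calling them Wnt inhibitors, since they could be activators like lit-1.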